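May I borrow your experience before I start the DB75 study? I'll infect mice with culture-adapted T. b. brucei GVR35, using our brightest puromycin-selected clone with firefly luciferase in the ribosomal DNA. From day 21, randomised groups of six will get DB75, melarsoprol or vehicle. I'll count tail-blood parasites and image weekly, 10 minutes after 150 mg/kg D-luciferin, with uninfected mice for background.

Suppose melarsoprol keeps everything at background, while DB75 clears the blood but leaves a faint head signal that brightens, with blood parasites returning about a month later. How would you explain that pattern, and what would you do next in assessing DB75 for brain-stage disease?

Let's draw two compartments, blood and brain. DB75 is a dicationic diamidine with poor access to brain tissue, whereas melarsoprol reaches it well enough to cure. By day 21, GVR35 should be in both.

Could making the reporter have changed drug sensitivity? Luciferase and puromycin acetyltransferase have no evident connection to diamidine uptake or action, and puromycin stays behind in culture. Culture adaptation and cloning could shift sensitivity somewhat, but we would need enough resistance to explain treatment failure. Our clone is cleared from blood by DB75 and suppressed throughout by melarsoprol, so that is a poor explanation for survival specifically in the head.

Could something else make or hide the light? DB75 fluoresces, but needs excitation that we aren't supplying. Luciferin gives little background, which our uninfected mice measure, and the vehicle group covers solvent and handling. Anaesthesia, injection quality, fur and skull alter brightness, and limited luciferin entry makes us underestimate brain burden. None plausibly produces a steadily growing focus followed by parasitaemia in one treatment group.

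Finally, the head includes meninges, lymph nodes and skin as well as brain. We can't separate these from outside, and small reservoirs elsewhere could be below detection, so the exact source needs checking.

Our likeliest reading is that DB75 clears circulating parasites but fails to cure the central nervous system, where survivors multiply and reseed the blood. Next we perfuse some mice while only the head is positive, image the removed brain and skull with luciferin, and confirm by qPCR and histology. We follow melarsoprol mice for about 180 days before calling them cured. Unless we underdosed, we should deprioritise DB75 for brain-stage disease and test analogues or prodrugs with better unbound brain exposure.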